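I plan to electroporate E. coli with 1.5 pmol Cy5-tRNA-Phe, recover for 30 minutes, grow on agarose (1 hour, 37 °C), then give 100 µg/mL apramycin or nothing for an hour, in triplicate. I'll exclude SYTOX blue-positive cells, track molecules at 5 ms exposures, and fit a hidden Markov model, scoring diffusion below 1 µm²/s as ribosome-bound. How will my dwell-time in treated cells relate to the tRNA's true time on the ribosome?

Free tRNA and its EF-Tu complex diffuse at several µm²/s, whereas translating ribosomes move at roughly 0.1 µm²/s or less. The model derives dwell-times from switching probabilities between these states, so bleaching mainly costs precision.

Could apramycin make tRNA stick elsewhere and mimic binding? That would require abundant, slow partners holding it for many frames. Charged tRNA is largely sequestered by EF-Tu, fleeting electrostatic contacts average out within 5 ms, and you exclude membrane-damaged cells, so this is unlikely to matter.

Your dwell-time should therefore approximate the true mean time on the ribosome, spanning roughly two elongation cycles. Expect it to exceed the untreated value, because apramycin impedes translocation.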